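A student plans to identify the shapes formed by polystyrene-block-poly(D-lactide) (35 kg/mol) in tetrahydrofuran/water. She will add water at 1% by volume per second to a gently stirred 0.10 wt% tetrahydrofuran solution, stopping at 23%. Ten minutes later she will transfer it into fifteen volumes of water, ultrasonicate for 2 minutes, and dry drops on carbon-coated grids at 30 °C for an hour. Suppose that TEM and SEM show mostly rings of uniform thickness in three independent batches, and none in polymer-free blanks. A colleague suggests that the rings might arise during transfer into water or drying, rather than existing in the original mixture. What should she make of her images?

The question is when the chains could last have rearranged. At 23% water, the aggregates are swollen with tetrahydrofuran and have ten minutes to develop. Transfer into fifteen volumes of water cuts the tetrahydrofuran to about 5%, and solvent diffuses out of objects this small in roughly a second or less. Both blocks are insoluble in water, and the polystyrene becomes glassy. For the quench to create the rings, some other shape would have to reorganise into closed, even loops in that brief interval, while losing mobility. Some shrinkage is likely, but wholesale conversion is not. Swollen vesicles could collapse and resemble rings, although they would usually leave bowls or a membrane across the centre, which her TEM and SEM images should reveal.

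Drying is a weaker candidate. At 30 °C, the sample is well below the glass transitions of polystyrene (roughly 100 °C) and polylactide (roughly 55 °C), and the residual tetrahydrofuran evaporates early. Evaporating droplets can arrange particles into circles, and polymer-free blanks cannot exclude that. However, such deposits tend to be granular and variable in width, unlike a dominant population of uniformly thick rings. Brief sonication of glassy particles is likewise more likely to separate or break them than to close them into loops.

She should therefore read the images as good evidence that toroids formed in the tetrahydrofuran/water mixture and were trapped by the quench. She should report the dimensions as those of quenched, dried particles, without claiming that rings are the equilibrium shape. Light scattering before and after transfer could help estimate the shrinkage, but her identification of the shape is reasonable as it stands.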